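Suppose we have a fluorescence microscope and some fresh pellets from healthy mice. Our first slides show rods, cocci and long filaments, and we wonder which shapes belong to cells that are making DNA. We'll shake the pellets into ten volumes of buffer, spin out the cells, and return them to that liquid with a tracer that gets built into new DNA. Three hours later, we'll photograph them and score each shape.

With that plan, you would probably spend the afternoon looking at unlabeled cells. Diluted fecal supernatant supports essentially no labeling with our tracer, EdU. The likely reason is that cells cannot replicate in it, although that remains unproven. A microscope needs incorporated label just as a sorter does, so a longer exposure won't save you.

Change what goes in the tube. Combine one volume of supernatant with one of reduced brain heart infusion containing hemin, and you can expect roughly the labeling of pure broth. Keep the cells anaerobic, with 20 µM EdU, for three hours at 37°C. Fix in 40% ethanol, click on a fluorescent azide, wash, and counterstain the DNA.

For each shape, count the fraction that glows and subtract the fraction in a clicked sample without EdU. Make a pure-broth slide too, because this recipe rests on one laboratory's experience. If only that slide lights up, blame the medium first.

Remember that you have fed these cells. A bright rod shows replication potential in your mixture, and a dark one might be replicating without labeling.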